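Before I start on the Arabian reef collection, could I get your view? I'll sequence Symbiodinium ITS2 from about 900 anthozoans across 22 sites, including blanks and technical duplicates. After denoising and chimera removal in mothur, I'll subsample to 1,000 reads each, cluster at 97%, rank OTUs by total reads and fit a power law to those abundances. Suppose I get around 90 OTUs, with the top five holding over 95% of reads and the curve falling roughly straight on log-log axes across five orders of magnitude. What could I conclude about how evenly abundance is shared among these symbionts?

The first thing I notice is that ITS2 is a multicopy marker, so reads count gene copies, and copies per cell vary. Differences between clades may be three- to fivefold, with extremes of perhaps a hundredfold within types. Could that make an even community look this lopsided?

If 90 OTUs were equally abundant, the top five would hold under 6% of the cells, and you would be seeing over 95% of the reads. Suppose all five were overcounted fivefold relative to everything else. Correcting that takes their ratio to the rest from 19:1 to about 4:1, so they still hold roughly 80%. On your plot, fivefold is 0.7 of a log unit in a span of five. Even a hundredfold is only two, and to erase the top five's dominance it would have to favour those same OTUs consistently. Variation within types will tend instead to average out across hundreds of hosts.

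Your sampling helps too. Each animal contributes 1,000 reads, and most anthozoans are dominated by one symbiont lineage. An animal containing essentially one OTU gives it about 1,000 reads whatever its copy number, so the top of the ranking largely reflects how many hosts each OTU dominates. Copy number could swap neighbouring ranks or nudge the slope, but it will not create the overall pattern.

So you could conclude that abundance is extremely uneven among these OTUs across your collection, with a handful dominating and a long tail of rare ones. The other 85 or so share less than 5% of the reads, averaging under about 0.06% each. I would report the top-five share, the rank-abundance plot and the fitted exponent, describing the curve as approximately power-law. The strong dominance stands whichever heavy-tailed curve fits best.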